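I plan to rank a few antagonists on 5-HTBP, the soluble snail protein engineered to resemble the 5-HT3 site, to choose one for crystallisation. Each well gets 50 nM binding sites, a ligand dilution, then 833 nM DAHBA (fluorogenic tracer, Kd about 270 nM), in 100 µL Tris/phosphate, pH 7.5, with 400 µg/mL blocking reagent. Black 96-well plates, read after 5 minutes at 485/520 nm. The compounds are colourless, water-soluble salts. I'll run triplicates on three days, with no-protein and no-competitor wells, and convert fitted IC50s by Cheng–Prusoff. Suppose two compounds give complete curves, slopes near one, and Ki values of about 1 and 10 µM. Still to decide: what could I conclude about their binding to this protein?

The tracer is at about 3.1 times its Kd, so the Cheng–Prusoff factor is 1 + 833/270, or about 4.1. Ki values of 1 and 10 µM therefore correspond to IC50s of roughly 4 and 41 µM.

That conversion assumes that free concentrations are close to those added. Without competitor, about three quarters of the 50 nM sites are occupied, which removes roughly 37 nM tracer, under 5% of the total. Both IC50s are also far above the site concentration, so depletion is negligible.

It also assumes equilibrium, so is five minutes enough? Taking a rough, modest association rate of 10⁶ per molar per second, a tracer with this Kd would dissociate with a half-life of a few seconds, and micromolar competitors should exchange at least as quickly. Even tenfold slower kinetics would allow about ten half-lives before the read.

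Colourless compounds will not appreciably absorb light at 485 or 520 nm, and soluble salts should stay dissolved over this range. Complete curves with slopes near one fit simple competition at a single class of sites. Any error in the tracer Kd would scale both Ki values equally and leave their ratio intact. A tenfold gap is also well beyond the roughly twofold day-to-day scatter expected of such an assay, which the three runs will measure.

I could conclude that both compounds compete with DAHBA for the binding site of 5-HTBP, with affinities of about 1 and 10 µM, and that the first binds about ten times more tightly, a difference of roughly 5.7 kJ/mol at room temperature. I would take the 1 µM compound into crystallisation, keeping at least 100 µM in excess over binding sites to give about 99% occupancy.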